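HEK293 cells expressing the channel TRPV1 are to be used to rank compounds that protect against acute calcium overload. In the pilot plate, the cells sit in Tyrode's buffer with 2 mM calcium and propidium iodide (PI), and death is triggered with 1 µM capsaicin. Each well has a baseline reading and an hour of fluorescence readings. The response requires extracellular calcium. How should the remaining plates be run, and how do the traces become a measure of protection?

The usual approach is to add the trigger to cells already in calcium, which falls short if the trigger precipitates there. To see when this matters, follow how the signal arises.

PI brightens on entering broken cells, so fluorescence is approximately F(t) = F₀ + kN(t), where F₀ is the baseline, N counts newly permeable cells and k is the signal per cell. N depends on the available dose, which is roughly the added dose minus whatever precipitates.

With farnesyl pyrophosphate, that loss is probably substantial. Giving that lipid in calcium-free saline for 10 minutes before adding 2 mM CaCl₂ can lower the required dose severalfold.

Here, however, the trigger is capsaicin. It is uncharged, has no pyrophosphate group and stays dissolved at 1 µM in Tyrode's buffer. The precipitation term is zero, so delaying calcium would recover nothing.

Keep calcium present throughout. Preincubate with compounds, record the baseline, add capsaicin and read. Since F(t)/F₀ − 1 = kN(t)/F₀, compare this quantity between equally seeded compound and vehicle wells at a fixed time. Smaller values indicate protection.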